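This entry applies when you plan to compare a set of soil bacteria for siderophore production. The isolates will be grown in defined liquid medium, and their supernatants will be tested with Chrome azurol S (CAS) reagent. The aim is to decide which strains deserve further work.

1. Grow each strain separately on 20 mM glucose and 30 mM succinate without added iron, including another substrate where feasible. Any single source can make a strong producer look negative.
2. Start with about 70 mM phosphate, because lowering it can cost a rhodococcus up to two-thirds of its yield.
3. Dilute supernatant and medium blank fivefold in water before the assay to limit phosphate interference. Multiply the resulting concentrations by five.
4. Rank strains by their highest titer, since the best substrate differs between them.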